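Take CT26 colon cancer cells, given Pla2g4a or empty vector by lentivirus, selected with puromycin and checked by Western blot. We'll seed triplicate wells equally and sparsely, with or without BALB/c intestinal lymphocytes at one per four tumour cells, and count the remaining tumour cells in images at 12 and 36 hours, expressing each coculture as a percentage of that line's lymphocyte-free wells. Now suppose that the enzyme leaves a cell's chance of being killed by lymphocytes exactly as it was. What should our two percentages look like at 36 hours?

The number of tumour cells left in a coculture depends on how much they have multiplied and on how many have been killed. We might worry about the first of these, because extra Pla2g4a changes arachidonic acid release and could alter growth or spreading. A faster-growing line would leave more cells at 36 hours and could look as though it had escaped the lymphocytes.

However, we divide each coculture by lymphocyte-free wells of the same line, which have the same growth rate and the same appearance in our images. Suppose, for illustration, that 1,000 control cells become 3,000 when alone, while 1,000 Pla2g4a cells become 4,000. If killing reduces each population to 60% of what it would have been, we count 1,800 and 2,400 cells. The raw counts differ by a third, yet both normalised values are 60%.

For growth to distort this comparison, it would have to fill the lymphocyte-free wells and stall them, or leave so many targets that each became less likely to be killed. Sparse seeding and only about two doublings leave room to grow, and we have supposed that the chance of being killed is unchanged. Any growth difference therefore cancels.

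At 36 hours, our two percentages should be the same within the scatter of the triplicates, with both falling below 100% to whatever extent the lymphocytes kill CT26 cells.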